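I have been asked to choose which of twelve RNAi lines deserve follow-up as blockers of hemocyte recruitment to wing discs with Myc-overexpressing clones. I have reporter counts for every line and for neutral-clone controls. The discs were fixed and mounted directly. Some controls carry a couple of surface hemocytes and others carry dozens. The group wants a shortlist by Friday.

I can't rank these yet. Loose hemocytes stick to any disc and can bury recruitment. Recruited cells seem to grip harder, so greater loss from controls during washing is the signal. Other labs' results are mixed, so I'll check by counting neutral and Myc discs after zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. I want low, consistent controls while Myc discs retain cells, probably at three or four washes. Rough washing would make every line resemble a blocker. Then I'll rescreen fresh discs under that fixed protocol.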